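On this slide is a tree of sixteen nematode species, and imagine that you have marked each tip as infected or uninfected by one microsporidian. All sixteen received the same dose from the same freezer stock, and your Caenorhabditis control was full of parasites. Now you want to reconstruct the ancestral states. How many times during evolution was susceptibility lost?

First, retest every negative tip with spores purified that day and never frozen. Each loss you infer depends on those zeros, and changing even one can change the history.

Why doubt them when the control worked? Because spores weakened at −80°C may still infect a permissive host and yet fail in a marginal one. You could be assigning to evolution something that happened in your freezer.

So keep the parasite in live culture and have larvae waiting. Purify, filter, count and plate, giving every species equal doses, with permissive and spore-free controls. Include at least two strains per species and a higher dose. Score meronts and spores at about 72 hours at 23°C, recheck negatives at 120 hours, and purify anew for each round.

Keep your original positives. Mark species infected only by fresh spores as weakly susceptible, and the remainder as having no infection detected. Then run your reconstruction.

I should say that the evidence for this effect is sparse. You can check it by testing one preparation before and after storage on your least susceptible host, holding dose and strain constant.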